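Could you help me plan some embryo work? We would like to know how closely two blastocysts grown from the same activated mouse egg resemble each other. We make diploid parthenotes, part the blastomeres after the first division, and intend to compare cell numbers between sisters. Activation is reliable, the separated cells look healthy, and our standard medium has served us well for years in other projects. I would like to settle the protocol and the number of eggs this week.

Each usable pair arises only when both halves of one parthenote reach the blastocyst stage, and that depends heavily on the medium. KSOM(aa) can largely fail these halves while supporting intact parthenotes and fertilized halves, so past success cannot set your numbers. Begin with a commercial single-step human IVF medium such as SAGE 1-Step. Divide shared activation batches between it and at least one other medium, about 25 split parthenotes apiece. After 72 hours, count pairs with two blastocysts, and budget from that fraction's lower confidence bound. Only one laboratory's experience supports this warning, so include your standard medium too.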